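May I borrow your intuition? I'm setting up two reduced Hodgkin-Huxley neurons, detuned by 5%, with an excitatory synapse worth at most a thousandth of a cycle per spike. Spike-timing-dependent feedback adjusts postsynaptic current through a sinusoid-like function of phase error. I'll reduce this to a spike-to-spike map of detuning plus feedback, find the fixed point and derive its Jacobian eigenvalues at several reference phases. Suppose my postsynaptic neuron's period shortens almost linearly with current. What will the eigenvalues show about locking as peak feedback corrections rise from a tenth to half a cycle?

The omitted synapse also shifts spikes, but 0.001 cycle is only 2% of the detuning and at most 1% of peak feedback. For a smooth phase response, it moves stability boundaries by roughly a few thousandths of a cycle, which is negligible here. Current could also change the neuron's sensitivity, but the nearly linear period response keeps that gain approximately constant.

Assuming each correction is applied afresh for one cycle, phase error x, in cycles, maps to x + 0.05 − A sin(2πx). Locking requires sin(2πx) = 0.05/A, and the potentially stable branch has eigenvalue λ = 1 − 2π√(A² − 0.0025). The other branch is always unstable. Changing the reference phase relocates the lock without changing this slope.

The eigenvalues will therefore show locking first strengthening and then failing through overcorrection. At A = 0.1, λ is about 0.46, giving monotonic convergence. Convergence is fastest near 0.17, where λ is zero, and becomes alternating above that. Near 0.32, λ crosses −1 and the lock gives way to period doubling. At 0.5, λ is about −2.1, so the fixed point exists but is unstable. Exact thresholds depend on the feedback function's slope, and omitting the synapse is justified.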